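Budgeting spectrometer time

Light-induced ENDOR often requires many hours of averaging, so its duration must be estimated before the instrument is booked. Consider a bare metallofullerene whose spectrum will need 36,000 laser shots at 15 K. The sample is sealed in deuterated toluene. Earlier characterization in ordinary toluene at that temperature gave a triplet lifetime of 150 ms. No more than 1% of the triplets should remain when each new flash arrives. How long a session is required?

The natural first step is to put 150 ms into f ≤ 1/[τ ln(1/r)], where f is the flash rate and r the surviving fraction. With r = 0.01, this gives about 1.4 Hz and a seven-hour session.

That lifetime, however, belongs partly to the solvent, since 1/τ = k_intrinsic + k_matrix. A rigid, hydrogen-free cage decays so slowly that a matrix contribution near 1 s⁻¹ matters, and deuterating the glass can extend its lifetime by around a third.

Budget with a lifetime 1.3 to 1.4 times longer. The upper value, 210 ms, permits about 1 Hz, so book ten hours plus setup and calibration.

The multiplier has little evidence behind it, and the session should begin by replacing it with a measurement. At 0.5 Hz, follow the echo for at least 1.1 s after the flash. Fit the initial polarization loss separately, and take the slow absorptive decay as τ if spin–lattice relaxation is much faster. Recalculate f, verify that halving it alters neither τ nor the signal per shot, and allow 36,000/f seconds.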